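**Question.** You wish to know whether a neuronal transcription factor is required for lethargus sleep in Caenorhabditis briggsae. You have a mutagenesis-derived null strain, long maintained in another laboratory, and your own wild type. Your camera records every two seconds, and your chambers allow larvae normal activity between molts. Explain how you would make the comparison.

**Model answer.** Confinement can induce sleep, but normal activity between molts argues against that here.

The weaker point is that one old lineage must represent the loss of one gene. Lineages accumulate unlisted changes, which can imitate or offset the intended one. A standard wheat deletion line, for example, retains some DNA it supposedly lacks, possibly on another chromosome, and so misplaces markers on maps.

Here a suppressor could make a necessary gene seem dispensable. That is only a suspicion in C. briggsae, but it happens in C. elegans. Stock-center ceh-17(np1) carries fln-2(ot611), and this or another variant hides reduced quiescence, so that strain needs genotyping and outcrossing.

With no known modifier to genotype, I would backcross repeatedly to my wild type, following the null by sequencing. I would then record wild type, original and outcrossed strains under matched conditions. A deficit appearing only after outcrossing would indicate a modifier. Before accepting normal totals, I would also test whether sleep bouts lengthen after longer motion bouts, which exposes the ceh-17 defect in either background.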